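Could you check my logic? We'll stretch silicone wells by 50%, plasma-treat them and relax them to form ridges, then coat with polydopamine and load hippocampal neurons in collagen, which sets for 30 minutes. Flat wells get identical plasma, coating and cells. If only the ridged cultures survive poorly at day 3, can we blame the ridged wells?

Coating toxicity is the obvious worry, but your flat controls carry that coating too.

Pre-stretched silicone also makes me ask whether cells get squeezed inside a solid, which probably transmits harmful stress. That requires the mould to move after the gel forms. When a 50% stretch is released under set collagen, most embryonic hippocampal neurons die within three days, despite looking viable at two hours.

Your silicone, however, finishes recoiling before any collagen arrives. A reproducible loss would therefore point to something about the ridged wells, though it wouldn't tell you what. Releasing at about five minutes, as fibrils appear, protects neurons in moulds filled under tension. You have no tension left to release, so set the gels for the full 30 minutes and compare them as planned.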